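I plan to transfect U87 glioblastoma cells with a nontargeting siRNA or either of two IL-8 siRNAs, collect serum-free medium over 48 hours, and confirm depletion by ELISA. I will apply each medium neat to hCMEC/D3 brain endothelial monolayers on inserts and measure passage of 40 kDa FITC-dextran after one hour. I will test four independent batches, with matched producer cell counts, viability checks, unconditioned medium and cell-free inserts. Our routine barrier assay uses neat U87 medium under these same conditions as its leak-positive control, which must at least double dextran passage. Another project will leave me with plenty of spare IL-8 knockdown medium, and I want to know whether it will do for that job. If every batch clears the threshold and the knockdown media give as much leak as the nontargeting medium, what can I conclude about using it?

The job of this medium is to open the monolayer enough to show that the assay can detect a leak. That requires at least a doubling of dextran passage, whichever factor causes it. U87 cells also secrete VEGF and other permeability factors, so it would be unsurprising if the medium still worked with most of its IL-8 gone.

Neat medium could be saturating the response, and the IL-8 left after knockdown could be enough to act. Either would stop me from concluding that IL-8 plays no part, or that the media would be equally potent when diluted. But our routine control is used neat, on these cells, with this tracer and this timing. I will have tested it exactly as I mean to use it, and a saturated response is perfectly serviceable in a positive control.

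Could the pass itself be misleading? Serum withdrawal might loosen the monolayer, but the unconditioned medium accounts for that. The cell-free inserts will show whether the filter is capping passage, and a cap could hide a difference between media without creating a doubling. Matched counts and viability checks make it unlikely that dying producer cells are making up for lost activity, while the ELISA will tell me that the medium really is depleted. Two siRNAs and four batches leave little room for a lucky preparation.

Transfection might change the medium in ways shared by all three siRNAs, so matching the nontargeting medium doesn't prove that it is identical to our usual stock. It doesn't have to be, because I am judging each batch directly against the acceptance threshold. That same threshold applies in every routine run, so a weak lot from the other project would reveal itself.

If the results come out as described, I can be confident that knockdown medium made this way will do as the neat leak-positive control in this assay. I'll use the spare medium.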